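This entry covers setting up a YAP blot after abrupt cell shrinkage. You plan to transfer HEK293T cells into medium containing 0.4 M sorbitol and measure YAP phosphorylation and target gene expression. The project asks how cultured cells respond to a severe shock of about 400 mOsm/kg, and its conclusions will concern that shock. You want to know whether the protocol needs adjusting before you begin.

The concentration needs no adjustment. A standard dose can mislead when it is used to represent a gentler disturbance, such as the rise in the regenerating mouse colon, which is equivalent to about 0.1 M sorbitol. That milder treatment acts through OXSR1 to reduce YAP phosphorylation in HeLa cells within 20 minutes, while 0.4 M elevates it in HEK293T cells. Anyone modeling a tissue should therefore use the tissue's own rise.

Here the severe shock is itself the subject. Whatever explains the contrast with mild stress, 0.4 M delivers the condition you intend to describe.

1. Seed treated and control wells at equal density, and give them the same serum level, since both factors affect basal YAP phosphorylation.

2. Dissolve 3.64 g of sorbitol in culture medium to a final volume of 50 mL, which gives 0.4 M. Filter it and warm it to 37 °C.

3. Replace the medium on the treated wells with this solution. Give the controls fresh, warm medium without sorbitol at the same moment.

4. After 20 minutes, remove the medium and lyse the cells on ice with protease and phosphatase inhibitors.

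5. Probe for phospho-S127 and total YAP, and compare their ratio between treated and control wells. Take the direction from your own blot, as outcomes are not uniform between research groups.

6. Quantify CTGF or CYR61 mRNA from sister wells before you call YAP inhibited. Under a shock of this size, YAP can move into the nucleus although its phosphorylation has increased.

7. Repeat with independent cultures, and record the dose, time, density and serum level with the results.

Proceed at 0.4 M, and present the findings as the response to severe osmotic shock.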